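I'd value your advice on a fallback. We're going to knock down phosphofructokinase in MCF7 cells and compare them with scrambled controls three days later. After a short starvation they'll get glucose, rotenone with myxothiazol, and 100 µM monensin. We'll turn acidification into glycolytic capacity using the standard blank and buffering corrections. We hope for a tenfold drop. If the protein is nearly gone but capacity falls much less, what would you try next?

Your ratio compares two readings that each take in more than the thing you care about. When both carry something extra, the smaller is inflated proportionally more, and the contrast shrinks. Calipers do this to tumors in the mouse cheek: they include the surrounding muscle, so a tiny tumor reads large and its later growth looks modest.

Your knockdown is the tiny tumor, and any apparent acid from outside glycolysis is the muscle. You could end up hunting for a compensating enzyme that isn't there.

Under your conditions, MCF7 cells given no sugar still appear to have about 15–18% of normal capacity, corrections notwithstanding. The cause is unknown and the number is only a planning guide, but if that background persists with glucose, a true tenfold drop would look like roughly fourfold.

Before ordering another construct, give both knockdown and control cells glutamine-only and pyruvate-only wells, starved and injected exactly like the rest. Read them after the drugs, since glutamine can show nothing beforehand. Within each experiment, calculate the drop with and without each group's floor, and report both, because subtraction isn't a validated correction. If your claim hangs on the difference, compare lactate release with proton production over the same interval in the glucose and glutamine wells.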